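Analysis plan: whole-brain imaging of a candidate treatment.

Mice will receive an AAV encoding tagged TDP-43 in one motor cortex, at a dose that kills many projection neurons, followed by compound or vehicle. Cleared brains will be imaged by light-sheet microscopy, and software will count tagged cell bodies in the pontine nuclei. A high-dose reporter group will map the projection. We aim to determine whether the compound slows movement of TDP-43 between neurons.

Pontine counts will not be read directly as protein transfer. Degenerating terminals may release vector that transduces pontine neurons, potentially producing the entire signal. A negative reporter-only group will carry no weight against this explanation, since its terminals remain intact.

The deciding comparison will be reporter alone versus reporter plus toxic TDP-43 vector, with identical capsid, promoter, interval and total particles. Pontine reporter that depends on degeneration will be classed as nonspecific spread. TDP-43 without reporter, despite degeneration and sensitive detection, will count toward protein transfer. We will also include a subtoxic dose.

Every count will be presented beside corticopontine terminal labeling and source neuron survival, defined as 100 times the injected-side count divided by the opposite-side count. A compound that preserves the projection could lower pontine counts simply by reducing vector release.

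Because support for that mechanism is indirect, reserved brains will undergo in situ hybridization for transgene RNA and vector genome testing of isolated pontine cells. Until these controls are complete, we will report the route as unresolved and claim no effect on propagation.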